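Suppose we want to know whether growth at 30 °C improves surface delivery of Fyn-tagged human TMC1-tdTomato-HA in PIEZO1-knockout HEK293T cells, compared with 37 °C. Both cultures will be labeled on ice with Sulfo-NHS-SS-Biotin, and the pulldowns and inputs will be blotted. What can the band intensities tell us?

The background-corrected pulldown signal is B = e × f × T, where T is the total channel signal, f the surface fraction, and e the efficiency of labeling and recovery. A small e can mimic poor delivery, which is the concern with Fyn-tagged mouse TMC1, since it labels weakly despite reaching the surface.

This construct is human and labels well. With identical labeling conditions, e should cancel, so (B/T at 30 °C) ÷ (B/T at 37 °C) estimates the fold change in surface fraction. Proceed with biotinylation and your usual retained control, and read a ratio reproducibly above one as improved delivery.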